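A test held at one setting favours whichever candidate works best near it.

Neuroscientists compare ring-like activity patterns in recorded and simulated navigation cells. Keeping the busiest moments favours the recordings, while choosing moments randomly favours simulations without oscillations. Busy moments probably carry reliable signal in the former and noise in the latter.

Pharmacologists see a polymer-based tablet release its drug well in standard intestinal fluid, then disappoint in fed monkeys. Their intestines can be more acidic, which probably leaves the drug trapped long enough to crystallise.

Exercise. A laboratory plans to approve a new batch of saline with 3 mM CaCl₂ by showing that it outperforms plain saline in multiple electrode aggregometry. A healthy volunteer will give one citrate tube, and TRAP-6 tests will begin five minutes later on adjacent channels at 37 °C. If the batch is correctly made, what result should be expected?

Solution. The two diluents are the candidates, and the interval after collection stands in for the selection rule or acidity. A verdict at this interval need not hold at another, so a sound batch could be discarded.

Expect it to lose. Although the reason is unknown, calcium-diluted blood responds about 30% less to TRAP at five minutes than at thirty. Saline-diluted blood responds fully from the outset, so it appears better early on. Rest the blood for thirty minutes and run both diluents together, using several donors. A good batch should then lead modestly on average.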